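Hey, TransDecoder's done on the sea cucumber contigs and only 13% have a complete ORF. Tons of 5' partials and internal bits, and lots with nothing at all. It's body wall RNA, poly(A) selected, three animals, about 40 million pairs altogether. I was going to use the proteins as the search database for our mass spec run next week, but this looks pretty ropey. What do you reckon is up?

It may well be fine. Raw de novo assemblies are full of short, weakly expressed and noncoding contigs, so 13% isn't alarming, and partial proteins still match peptides. Run BUSCO in protein mode against metazoa. Above roughly 80% complete, I'd go ahead. If it's much lower, consider these:

1. The RNA was partly degraded. Poly(A) selection then captures mainly 3' ends, which fits your 5' partials. Check the RNA traces and read coverage along long, conserved transcripts. A strong 3' pile-up needs fresh RNA or rRNA-depleted libraries, so supplement the database for now.
2. Variation between animals broke up the contigs. Suspect this if well-covered genes are in pieces. Assemble each animal separately with Trinity or rnaSPAdes, then merge with your pooled assembly using EvidentialGene.
3. Coverage is thin. If mainly weakly expressed genes are fragmented, add public reads from your species, though abundant proteins are probably covered already.

If BUSCO is low and you used SOAPdenovo-Trans on lightly trimmed reads, leftover errors may also be breaking contigs. Check by reassembling with Trinity, or after Rcorrector and Trimmomatic (adapter clipping, SLIDINGWINDOW:4:15, MINLEN:30).

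For next week, keep the partials, rerun TransDecoder.LongOrfs with -m 50, and retain ORFs with DIAMOND or Pfam hits. Remove duplicates with CD-HIT, then add common contaminants and proteins from your species or its closest sequenced relative, such as Apostichopus japonicus. Since body wall is rich in collagen, allow proline hydroxylation as a variable modification.

You needn't postpone the run, because you can always search the spectra again against a better database.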